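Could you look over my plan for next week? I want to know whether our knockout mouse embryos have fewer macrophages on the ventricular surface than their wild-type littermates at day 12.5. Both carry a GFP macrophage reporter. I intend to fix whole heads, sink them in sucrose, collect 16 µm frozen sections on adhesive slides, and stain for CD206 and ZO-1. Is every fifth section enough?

Change the preparation first. Even with whole heads, frozen sections can lose and displace these exposed cells, and counting more sections won't recover them.

Set fixed, unopened brains in agarose and vibratome them at about 500 µm. Most importantly, re-embed each slice under drops of agarose, with minimal rinsing or transferring beforehand. Coverslip until set, uncover, and immunostain inside the gel. Count attached cells per area in evenly stained confocal planes clear of both faces.

This approach has had little testing, and your knockout might alter adhesion, so check that GFP cells stay put through staining in both genotypes.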